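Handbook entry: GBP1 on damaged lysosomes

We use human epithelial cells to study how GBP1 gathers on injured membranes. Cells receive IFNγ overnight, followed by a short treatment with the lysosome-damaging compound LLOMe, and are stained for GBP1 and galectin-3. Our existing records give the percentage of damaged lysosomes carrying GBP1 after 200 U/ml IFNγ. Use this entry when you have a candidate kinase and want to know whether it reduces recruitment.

Each GBP1 spot arises in two stages: interferon drives production of the protein, and some of that pool then binds a membrane. Heavy stimulation may supply enough to fill the membrane despite an inhibitory kinase. Scoring spots as present or absent hides still more, since a much dimmer spot remains present.

1. Treat control cells for 24 hours with 0, 0.1, 0.3, 1, 3, 30 and 200 U/ml IFNγ, keeping LLOMe constant. Measure total and lysosomal GBP1. Evidence for masking is limited and comes from mouse cells, so this line needs its own curve.
2. Select doses on the ascending part, including the weakest that gives dependable signal. This is the most important choice, because partial inhibition is likeliest to show there. Retain 200 U/ml to connect with older records.
3. Run active kinase, inactive mutant and empty vector at every selected dose. Confirm similar GBP1 expression, since reduced production could mimic reduced recruitment.
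4. Outline 20–40 lysosomes per condition per experiment using galectin-3. Choosing them by GBP1 would exclude those most affected.
5. Record GBP1 intensity minus background at a fixed exposure with no saturated pixels. Plot the distribution beside the percentage positive so that dimming is visible.
6. Calculate 1 − (mean active intensity / mean control intensity) for each dose and experiment. Derive confidence intervals across experiments, which are the independent units.
7. Assay GBP1 phosphorylation, validating any phosphospecific antibody in knockout cells, because modification can occur without a visible loading change. Include a known partial inhibitor, if available, to demonstrate sensitivity.

A drop that needs catalytic activity and shrinks with increasing IFNγ points to masking. Unchanged intensity across the responsive range is a sound negative. Skip the titration only if recruitment does not depend on IFNγ or your claim is confined to the high dose.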